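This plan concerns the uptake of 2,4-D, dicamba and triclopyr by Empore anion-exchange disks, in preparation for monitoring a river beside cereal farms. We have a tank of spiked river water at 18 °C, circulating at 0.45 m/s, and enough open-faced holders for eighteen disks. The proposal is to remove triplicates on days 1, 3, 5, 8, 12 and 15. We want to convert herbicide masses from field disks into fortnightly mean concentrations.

**Design.** Every calibration and field disk will be fitted with a 0.2 µm polyethersulfone membrane. Open disks collect herbicide faster, but at this flow they may start losing integrity around day seven, jeopardizing the processing of our last three time points. They will be restricted to screening lasting one to four days. Because their lifetime is uncertain and the cause of failure unknown, we will expose spares and log their condition.

**Calibration.** Water will be renewed before the samplers clear 10% of its volume and analyzed before and after renewal. Each compound will be fitted to M(t) = M∞(1 − exp(−kt)). Its sampling rate, Rs, will be the slope of mass against time through ln(2)/k, divided by the mean water concentration.

**Field estimates.** We will report M/(Rs × t) only within the linear window. Half of equilibrium can arrive by day six despite the membrane, so a fortnight's exposure could underestimate concentrations. We will extend the window only if later points barely alter the slope. Otherwise, each fortnight will be divided between successive samplers.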